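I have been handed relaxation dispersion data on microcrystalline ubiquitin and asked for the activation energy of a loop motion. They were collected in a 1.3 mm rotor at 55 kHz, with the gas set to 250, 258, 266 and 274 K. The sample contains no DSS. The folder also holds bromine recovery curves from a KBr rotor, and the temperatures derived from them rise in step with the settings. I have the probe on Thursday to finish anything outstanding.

Near 300 K, bromine T1 moves only about 0.5% per kelvin, so a 2% error becomes 4 K. Friction could put my sample tens of kelvin above the gas, beyond the relation's upper limit of about 296 K. Tracking the settings proves nothing, since that heating need not be constant. T1 can track them and still overstate the span by half, which would take about a third off my barrier. I need both KBr readings and something independent to decide between them.

Here is Thursday's plan.

1. I will record the KBr shift at a known temperature under slow spinning, giving δ_ref and T_ref.
2. I will revisit all four settings at 55 kHz with the original gas flows, measuring shift and T1 together.
3. After correcting for field drift, I will convert the shift in ppm with T = T_ref − (δ − δ_ref)/0.025. For T1 in seconds, I will solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. The answers, in kelvin, could be some 10 K apart.
4. Lacking DSS, I will repeat the series with neat methanol in a sealed rotor. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² from about 180 to 330 K, unaffected by drift.
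5. I will compare absolute values first and spans second. If either KBr span is within 1–2 K of methanol's, I will adopt methanol, without averaging in an outlier. If no pair agrees, I will fit the barrier on each scale and quote the range.

My write-up will name the thermometer, list the discrepancies and note that separate standards miss radiofrequency heating in the protein. Other groups' experience is mixed and the cause is unsettled, so T1 may prove fine here. Only checking this probe will tell me.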